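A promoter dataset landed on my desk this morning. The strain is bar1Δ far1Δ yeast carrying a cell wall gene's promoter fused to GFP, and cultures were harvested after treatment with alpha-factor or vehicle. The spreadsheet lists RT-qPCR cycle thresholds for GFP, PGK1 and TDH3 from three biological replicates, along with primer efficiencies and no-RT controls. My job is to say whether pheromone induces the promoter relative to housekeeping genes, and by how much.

Does pheromone treatment call for anything special here? It would if I had fluorescence per cell, since responding cells can build up severalfold more reporter protein even from constitutive promoters, with or without Far1. I would then need side scatter and matched control reporters. But these numbers measure GFP transcript against other transcripts in the same RNA sample. Protein per cell never enters that ratio, so ordinary relative quantification will do.

I'll check that the no-RT controls are clean and that the two references agree across treatments. For each culture, I'll calculate ΔCt as the GFP Ct minus the mean reference Ct. Subtracting vehicle ΔCt from treated ΔCt gives ΔΔCt, and the fold change is 2^(−ΔΔCt), provided the primers roughly double their product each cycle. Otherwise I'll use the measured efficiencies.

I'll calculate the confidence interval on the Ct scale and convert it afterward. If it lies clearly above one, I'll report induction relative to PGK1 and TDH3. That leaves global transcription unmeasured, but it answers the question I was given.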